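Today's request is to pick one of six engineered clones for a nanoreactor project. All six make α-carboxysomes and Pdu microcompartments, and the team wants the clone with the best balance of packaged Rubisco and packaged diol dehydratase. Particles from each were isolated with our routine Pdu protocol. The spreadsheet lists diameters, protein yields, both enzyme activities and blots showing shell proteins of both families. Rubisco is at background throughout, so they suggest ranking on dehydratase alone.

I cannot rank these yet, because the Rubisco column may describe the isolation more than the clones. A Pdu preparation can leave the Rubisco-filled population behind altogether. Matching diameters would not guarantee joint recovery. Do the blots reassure me? They do not, because co-expressed compartments can exchange shell proteins while keeping their cargo largely separate.

What I need is four activities per clone. I will regrow each one, halve the culture before breaking any cells, and give one half the standard Pdu purification and the other the standard carboxysome purification. Both enzymes get assayed in both products. I can then compare Rubisco across the carboxysome preparations and dehydratase across the Pdu preparations, once microscopy confirms intact particles. The other two readings will show any cross-recovery.

Twelve preparations make a compromise protocol tempting, but the reason for the selectivity is unknown, so I could not trust it to collect both populations. This behaviour is also documented in just one host. I will check ours by putting single-operon strains through both procedures before recommending a clone.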